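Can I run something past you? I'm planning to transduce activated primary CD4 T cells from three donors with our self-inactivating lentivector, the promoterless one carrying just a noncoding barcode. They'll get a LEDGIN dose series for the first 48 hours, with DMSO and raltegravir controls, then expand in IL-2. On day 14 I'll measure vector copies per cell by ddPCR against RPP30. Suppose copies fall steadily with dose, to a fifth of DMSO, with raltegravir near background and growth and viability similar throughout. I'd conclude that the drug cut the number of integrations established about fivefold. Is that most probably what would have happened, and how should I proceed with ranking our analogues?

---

The first thing I'd ask is what else could be counted as a vector copy on day 14. Blocking integration leaves linear DNA and LTR circles, and the stock can bring plasmid with it. But none of these should replicate in your T cells, two weeks of expansion dilutes them heavily, and raltegravir near background shows that little remains. Similar growth means that dilution is comparable across doses.

Next, could proviruses form and then disappear from the count? LEDGINs shift residual integration away from active genes and can make those proviruses quieter, which would confound a fluorescent reporter or drug selection. Your ddPCR counts silent copies just as well. With no promoter, no protein product and self-inactivating LTRs, there is also little reason for cells carrying the vector to be favoured or eliminated. An occasional insertion could alter a clone's growth, but that is very unlikely to move a polyclonal average fivefold in two weeks. RPP30 should be a steady denominator in similarly growing primary cells.

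Then there is timing. Some vector might integrate after washout, but the raltegravir arm suggests little escapes that way, and any escape would make you underestimate inhibition. The potent effect of LEDGINs on particle maturation requires exposure during virus production, so it shouldn't contribute when only the target cells are treated.

So yes, I'm fairly confident that about fivefold fewer integrations were established. Go ahead as planned, using the same vector stock and input across analogues. Normalise to each donor's DMSO control, fit the dose responses, and rank by the concentration that halves copy number, treating differences smaller than the donor scatter as ties. That will rank inhibition of integration during transduction, which may differ from the order of potency against replicating HIV.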